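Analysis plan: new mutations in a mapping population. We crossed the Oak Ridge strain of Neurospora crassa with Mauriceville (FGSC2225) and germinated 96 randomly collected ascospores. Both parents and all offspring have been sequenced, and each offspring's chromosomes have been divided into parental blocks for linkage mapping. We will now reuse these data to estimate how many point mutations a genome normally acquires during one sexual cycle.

The obvious estimator is the mean number of new mutations per offspring. Here it would give about half the rate we want. Most sexual mutations come from repeat-induced point mutation (RIP), which acts before the parental nuclei fuse. Mauriceville is a natural mutant of the RIP gene rid, and a proficient mate does not rescue it. We expect a handful of mutations per cycle in its genome and on the order of a hundred in a proficient one.

1. We will inspect both rid alleles and establish competence for each parent separately.
2. We will call variants absent from both parents and assign each to the parental block containing it.
3. We will distinguish duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the remainder. Each count will be divided by our recovery of simulated mutations in that class.
4. For each parent and class, we will divide the corrected count by the genome equivalents sampled, meaning the fraction inherited from that parent summed over offspring. Adding the classes gives that parent's rate.
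5. We will confirm activity by its signature: roughly nine tenths of mutations in duplicates, mostly C-to-T or G-to-A changes clustered on one strand.
6. Only proficient genomes will enter the headline rate. Mauriceville will be reported separately.
7. We will count coding mutations directly, because scaling by coding fraction overstates them about tenfold.

Random spores cannot distinguish 2:2 from rare 3:1 segregation, which would require whole asci. Mauriceville's deficiency rests on limited evidence and may be partial, so we will inspect its blocks for residual clusters. Proficient strains also vary widely, and we will add further crosses before calling our estimate typical.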